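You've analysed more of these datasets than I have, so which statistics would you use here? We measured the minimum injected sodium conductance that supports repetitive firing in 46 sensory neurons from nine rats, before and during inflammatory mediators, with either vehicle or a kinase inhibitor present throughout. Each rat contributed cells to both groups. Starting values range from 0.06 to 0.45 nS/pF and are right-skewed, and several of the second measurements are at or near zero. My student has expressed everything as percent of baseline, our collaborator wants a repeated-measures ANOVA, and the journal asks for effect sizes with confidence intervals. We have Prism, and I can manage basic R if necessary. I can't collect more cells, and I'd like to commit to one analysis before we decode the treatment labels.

I'd fit a mixed model to the raw treatment-period conductance, adjusting for baseline, since cells that start near their tipping point, often the small ones, have little room to fall. In R, with lmerTest, use lmer(during ~ baseline + group + (1|rat)).

- Report the adjusted inhibitor versus vehicle difference in nS/pF with its 95% confidence interval, using emmeans with Kenward-Roger degrees of freedom.
- Keep the zeros, which mean the cell fired repetitively without added conductance. They rule out log ratios, and skewed baselines are fine because the assumptions concern residuals.
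- Prespecify a sensitivity analysis of per-rat differences in mean absolute change, which Prism can do as a paired t test.

Percentages are noisy at small baselines, and ordinary repeated-measures ANOVA ignores clustering by rat. Because the inhibitor was present at baseline, report baselines by group too, along with cell sizes. If it shifted the baselines, the adjusted effect compares cells with equal starting thresholds, so show the unadjusted change alongside it.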